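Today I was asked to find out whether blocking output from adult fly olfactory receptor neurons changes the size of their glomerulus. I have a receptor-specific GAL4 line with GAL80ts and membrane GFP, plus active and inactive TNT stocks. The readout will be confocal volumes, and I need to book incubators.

Above all, I must keep the toxin dose as low as will still silence. I will hold adults at 17°C for eight days, then induce at 27.5°C for about four. Putting young flies at 30°C for a week or more risks axon damage that I could mistake for a silencing effect, and inactive TNT would not tell the two apart. These numbers are only starting points from one neuron class, so I will inspect axons blind for beading, breaks and loss, and verify the block in projection neurons before trusting any volume.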